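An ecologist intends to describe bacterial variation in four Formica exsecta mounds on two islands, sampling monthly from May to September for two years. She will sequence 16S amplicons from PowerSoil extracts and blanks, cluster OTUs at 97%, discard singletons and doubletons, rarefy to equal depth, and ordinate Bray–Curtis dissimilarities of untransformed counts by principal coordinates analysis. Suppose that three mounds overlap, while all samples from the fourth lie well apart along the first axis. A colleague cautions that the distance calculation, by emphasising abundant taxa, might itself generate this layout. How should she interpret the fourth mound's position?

The obvious reading is that the fourth mound has a consistently different bacterial community. Bray–Curtis on untransformed counts does emphasise abundant taxa, so a few dominant OTUs could drive the separation. However, that weighting applies to every sample and can only separate mounds whose measured compositions differ. Rarefaction has equalised sequencing depth, and chance fluctuations would not set the same mound apart on ten dates across two years. The obvious reading therefore holds. The fourth mound differs persistently in the relative abundances of its common bacteria, and she can identify those responsible by comparing OTU proportions among the mounds.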